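Fluorescent tagging is supposed to reveal when a protein occupies a structure. At the centrosome of Dictyostelium amoebae, however, overexpression can turn a short stay into apparent permanent residence. Microscopists therefore tag the native gene and, if the image is faint, choose a brighter tag. The general difficulty is that making more of a protein can erase the very absence one hopes to observe.

**Worked case**

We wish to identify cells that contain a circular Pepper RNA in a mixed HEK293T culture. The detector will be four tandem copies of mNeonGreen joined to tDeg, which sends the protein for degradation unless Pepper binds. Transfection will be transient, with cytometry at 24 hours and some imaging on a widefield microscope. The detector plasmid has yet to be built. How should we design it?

The method draws its information from where a protein is missing. Any such method is vulnerable to high production, because the processes that clear a protein have limited capacity. Pepper-free cells here are like the centrosome between visits. If they retain detector, we will count them as positive or lose true positives among them.

An artificial reporter has no native locus to set its level, so the promoter must be chosen by testing. The useful range has two edges. EFS, though often considered moderate, passes the upper one, probably by outpacing degradation, and gives bright negatives with about twofold activation. UbC gives nearly dark negatives and about tenfold. The weaker miniCMV is also nearly dark but reaches only about sixfold.

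Build UbC and miniCMV versions, and measure each at 24 hours with and without comparable Pepper expression. Take the highest ratio that has a nearly dark control and usable signal, expecting UbC to win. If the images are too dim, make each molecule brighter, for example with a twelve-unit split-GFP design, and keep the promoter weak.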